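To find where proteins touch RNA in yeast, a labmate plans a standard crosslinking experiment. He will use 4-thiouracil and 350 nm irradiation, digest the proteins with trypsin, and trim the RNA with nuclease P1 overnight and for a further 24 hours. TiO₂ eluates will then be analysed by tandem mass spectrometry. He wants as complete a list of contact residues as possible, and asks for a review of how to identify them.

Most people would begin with 4-thio-UMP minus H₂S, +306.0253 Da, because P1 leaves 5′-monophosphates. Used alone, that misses this workflow's most frequently identified adduct, which has an additional HPO₃ and adds 385.9916 Da. I would proceed as follows.

1. Enter both masses. This is the essential change. Permit two missed trypsin cleavages, since most crosslinked peptides contain one or two.
2. Repeat the search without +385.9916 Da, with both runs at a 1% false discovery rate (FDR). The overall gain has yet to be pinned down, so look for added matches with convincing fragment coverage.
3. Initially treat the adducts as cleavable, letting fragments retain remnants such as +94.0167, +226.0590 and +306.0253 Da. Try several remnant lists and take the one with the most matches at 1% FDR. Compare it with a non-cleavable search at that threshold, because the cleavable setting has no proven edge.
4. Before TiO₂, give one aliquot 800 units of lambda phosphatase for 1 hour at 30°C and pH 8.0, with 2 mM MnCl₂, 2 mM DTT and 1 mM EDTA. Mock-treat another. Expect ordinary phosphopeptide identifications to drop roughly tenfold while the two-phosphate adduct still leads. The extra run supports the class without verifying each site.
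5. Call a match a crosslinked phosphopeptide if fragments place the extra phosphate on a serine, threonine or tyrosine other than the crosslinked residue. Hold ambiguous matches until the control is done.

Why should two phosphates turn up after an enzyme that leaves one? The mechanism isn't known. The second phosphate is mainly on the nucleotide, and P1 does still release monophosphates from ordinary RNA. TiO₂ may preferentially capture the heavier species, but that would not explain how it forms.

He can decide without that explanation. If +385.9916 Da adds no convincing matches, he should drop it for this dataset. If it adds them, he should keep it however far he trims his list.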